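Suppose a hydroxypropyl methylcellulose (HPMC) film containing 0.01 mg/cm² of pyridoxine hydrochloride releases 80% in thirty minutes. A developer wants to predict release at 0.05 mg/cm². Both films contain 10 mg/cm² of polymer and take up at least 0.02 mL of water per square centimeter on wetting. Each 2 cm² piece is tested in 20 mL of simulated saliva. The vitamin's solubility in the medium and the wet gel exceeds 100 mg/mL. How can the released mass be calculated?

Scaling a release result requires the fraction released to be independent of loading. That can fail in HPMC films carrying amorphous nanoparticles of a poorly soluble drug, such as curcumin, where higher loading can lower even the absolute mass released. Such films need measuring at their intended loading. Ordinary extrapolation is reasonable for a freely soluble drug that stays below saturation in gel and medium and is too dilute to alter the matrix. The derivation begins by checking those conditions.

1. Find the highest concentration expected in the wet gel. Dividing 0.05 mg/cm² by 0.02 mL/cm² gives 2.5 mg/mL, at least forty times below the solubility.

2. Find the highest concentration in the medium. The stronger piece holds 0.1 mg, so complete release into 20 mL gives 0.005 mg/mL. This is also far below saturation.

3. Compare drug with polymer. The ratio is 0.05 to 10, or 0.5%, so the two films can reasonably be taken to swell and erode alike.

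4. Consider how the vitamin leaves. Once dissolved, it diffuses through the gel or is carried away as the gel erodes. Diffusive flux is proportional to the concentration gradient, and loss by erosion is proportional to the concentration in the eroding layer. With the matrix unchanged, multiplying the starting concentration multiplies both by the same factor.

5. Write the result. Since the amount leaving and the amount present scale together, the fraction released by time t, f(t), is the same at both loadings. For loading L and area A, the released mass is M(t) = L × A × f(t).

6. Insert the values. The weaker piece releases 0.01 × 2 × 0.80 = 0.016 mg in thirty minutes. The stronger piece is predicted to release 0.05 × 2 × 0.80 = 0.080 mg.

The vitamin is freely soluble and dilute throughout, so the developer should keep HPMC and use 0.080 mg as the thirty-minute estimate.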